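Yeast extract contains traces of benzoate derivatives. According to my reading, these, together with promoter leak, probably explain why an uninduced plasmid for importing benzoate and joining it to coenzyme A can defeat cloning: the scarce cofactor is slowly trapped. More broadly, something nominally inactive may do a lot when its environment feeds it.

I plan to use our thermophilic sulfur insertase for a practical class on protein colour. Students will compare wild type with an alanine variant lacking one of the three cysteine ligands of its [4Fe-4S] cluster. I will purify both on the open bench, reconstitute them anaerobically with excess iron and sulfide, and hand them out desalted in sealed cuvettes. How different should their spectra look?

I am counting on a minor change to switch something off while supplying everything it needs to work, which is when leftover function matters most. The remaining cysteines match the leaky promoter, and added iron and sulfide match the medium, though here the supply is plentiful. The weakened site probably fills, and the class would decide that this cysteine has nothing to do with the cluster.

For this enzyme, I should expect nearly overlapping traces, and about two-thirds of normal activity. The single variant will not be a colourless control. Its defect shows before reconstitution, at roughly half the wild-type A410/A280, so I will record fresh spectra after equal time in air for students to compare with theirs. I will also supply reconstituted doubles and the triple, checked for folding, with the triple showing how much colour is nonspecific.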